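A leaf that stays firm after injection with a pectate lyase seems to show a weak wall-digesting enzyme. That reading can be wrong, because these enzymes differ widely in preferred pH, and the buffer may simply suit another one better.

Likewise, a peptide seems poor at restoring cell fusion through a clipped receptor when tested on the whole receptor's timetable. Given a suitable preincubation it does much better, probably because assembly is slow. Both tests confuse distance from favourable conditions with lack of capacity.

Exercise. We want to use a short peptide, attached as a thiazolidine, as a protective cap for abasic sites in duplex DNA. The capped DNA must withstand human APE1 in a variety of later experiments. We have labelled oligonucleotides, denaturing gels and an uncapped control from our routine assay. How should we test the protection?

Solution. Capped and uncapped sites are different substrates, so conditions chosen for one may suppress the other's reaction. The capped site corresponds to the misjudged lyase or clipped receptor. Here, however, underrating its reactivity would mean overrating the cap.

Challenge it in two buffers. At pH 7.5 with 10 mM MgCl2, even micromolar APE1 barely cuts. At pH 6.8 with 0.1 mM MgCl2, for unknown reasons, a saturating 20 nM cuts about half in 17 minutes. Sample over 40 minutes at 30°C, with enzyme-free controls. Use a 3′ label to confirm that the cut fragment remains capped, which distinguishes direct incision from cutting after the cap falls off.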